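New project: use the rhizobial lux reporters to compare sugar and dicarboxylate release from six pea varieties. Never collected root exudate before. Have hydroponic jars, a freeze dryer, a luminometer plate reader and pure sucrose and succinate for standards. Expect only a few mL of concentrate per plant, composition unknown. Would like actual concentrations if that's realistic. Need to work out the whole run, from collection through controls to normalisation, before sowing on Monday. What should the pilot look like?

Pilot two varieties with six plants each, plus three plant-free jars. Aim for sucrose and succinate equivalents, since the dicarboxylate reporter also sees malate and fumarate. True concentrations need enzymatic assays or GC-MS.

- Sterilise seeds in 70% ethanol for one minute and 2% hypochlorite for five, rinse well and germinate on water agar. Sow double what you need.
- Grow for two weeks in sterile, aerated nutrient solution with roots darkened.
- Rinse roots and collect for two hours in 50 mL sterile 0.5 mM calcium chloride, at a fixed time of day. Plate a little, since contaminants eat exudate.
- Filter at 0.22 µm, freeze dry, redissolve in 2 mL and freeze aliquots. Process blanks and a known standard identically to check recovery.
- Mix 20 µL sample with 180 µL washed reporter at OD600 0.1, using pyruvate minimal medium and white plates. Test neat, 1:5 and 1:25 against 1 µM to 10 mM standards, reading for six hours at 28°C.
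- Include spiked exudate and, if available, a constitutive lux strain to reveal inhibition or enhancement. Spike each variety, since other nutrients in its exudate may change the response even if they give no signal alone.

Report nmol equivalents per gram dry root per hour. Scale up if dilutions agree and spikes recover 80 to 120%. If signal is weak, pool plants, and if recovery is too low or too high, dilute further or use standard addition.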